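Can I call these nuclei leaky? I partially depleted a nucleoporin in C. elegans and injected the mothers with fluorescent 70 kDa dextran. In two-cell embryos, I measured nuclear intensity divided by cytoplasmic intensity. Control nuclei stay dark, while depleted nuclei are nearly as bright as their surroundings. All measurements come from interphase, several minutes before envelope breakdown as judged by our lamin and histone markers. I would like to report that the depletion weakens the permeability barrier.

A hasty verdict of "dextran artifact" would throw away a sound permeability result. Dextran does mislead in worm embryos after nuclear envelope breakdown, when it accumulates in the spindle region. Dividing a spindle protein's signal by it then understates enrichment, and polyethylene glycol is the better starting reference.

Your measurements come from interphase, before that accumulation begins. You are asking whether an envelope keeps a large molecule out, and dextran remains a standard probe for that purpose.

Go ahead with the usual analysis. Subtract camera background, draw a region well inside each nucleus at its central plane, and divide its mean intensity by that of nearby cytoplasm. Compare control and depleted embryos at the same time after the preceding division, using identical imaging settings and treating each embryo as one replicate. If depleted nuclei are small, take care that cytoplasmic light does not spill into your region.

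Dark control nuclei alongside depleted nuclei approaching a ratio of one support your conclusion that the barrier to this probe is weakened.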